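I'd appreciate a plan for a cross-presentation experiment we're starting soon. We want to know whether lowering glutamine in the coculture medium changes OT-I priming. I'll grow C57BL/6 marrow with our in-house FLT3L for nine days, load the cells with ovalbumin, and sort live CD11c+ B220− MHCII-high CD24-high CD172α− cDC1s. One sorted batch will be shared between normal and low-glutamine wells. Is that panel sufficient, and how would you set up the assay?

Your panel is sufficient. The gate that can need dividing in FLT3L cultures is the CD172α+ cDC2 gate, where CD115+ CX3CR1+ precursors contribute strong antigen uptake but little priming. You're collecting cDC1s, and that gate is already negative for both markers, so go ahead with your usual sort.

On day nine, incubate the harvested cells with 100 µg/mL ovalbumin at 37°C for 30 minutes, keeping some without antigen as a negative control. Wash them and move to 4°C for a 20-minute Fc block and a 30-minute stain. Sort exactly as you describe, then divide the cDC1s and wash them into the two media.

Put 25,000 dye-labelled naive OT-I cells in each well and add serial dilutions of cDC1s, with replicates in both media. Choose one harvest time between three and five days, and measure dye dilution and live T cell counts. Repeat with independent marrow cultures. Plot the response against cDC1 number for each medium, and read a consistent shift between the curves as an effect of glutamine availability on the OT-I response in these cocultures.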